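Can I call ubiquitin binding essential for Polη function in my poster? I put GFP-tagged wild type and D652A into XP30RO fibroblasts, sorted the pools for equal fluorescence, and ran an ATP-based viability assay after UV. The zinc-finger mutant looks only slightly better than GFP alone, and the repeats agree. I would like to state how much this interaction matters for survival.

Not yet. D652A can accumulate poorly on chromatin despite equal fluorescence, and may rescue far worse than Polη missing the whole finger. Add residues 1–511 with a C-terminal nuclear localization signal, plus a full-length PIP2 mutant to control for the deleted PCNA-binding box. Blot chromatin fractions before and after UV. If D652A is depleted and protects less than the truncation, lost binding cannot explain that difference, because neither binds. Use truncation versus PIP2 mutant as your rough estimate, remembering that other sites are deleted too. Repeat that comparison with all remaining PIP boxes mutated, since redundancy can hide a contribution.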